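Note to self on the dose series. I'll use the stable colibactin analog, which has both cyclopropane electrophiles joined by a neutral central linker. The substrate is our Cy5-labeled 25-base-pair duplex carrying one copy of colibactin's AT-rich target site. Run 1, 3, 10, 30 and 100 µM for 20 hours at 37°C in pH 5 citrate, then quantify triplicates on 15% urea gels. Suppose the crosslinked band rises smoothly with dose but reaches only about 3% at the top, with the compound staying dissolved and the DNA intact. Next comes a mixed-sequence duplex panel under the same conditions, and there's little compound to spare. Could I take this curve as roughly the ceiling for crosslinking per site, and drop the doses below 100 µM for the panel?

A ceiling requires a plateau, and this curve is still rising at 100 µM. The question is whether 3% might nevertheless be near the best that any site will give.

Precipitation and DNA degradation are excluded by the stated observations. Acidic buffer generally favors this cyclopropane chemistry, and 20 hours is a substantial incubation. Alkylated adenines can be lost during heating, but extensive loss should tend to produce cleavage fragments. A typical AT-rich 25-mer could melt in very low salt, but should remain largely paired in ordinary citrate buffer at 37°C. None of these is a persuasive explanation.

The stronger concern is that the site was defined by natural colibactin, while the reagent has a different center. Colibactin's unstable central region can plausibly carry a positive charge, which would favor the narrow, strongly electronegative minor groove of AT-rich DNA. A neutral linker preserves both electrophiles without necessarily preserving that recognition or the geometry needed for the second alkylation. The duplex is therefore not an established best substrate for the analog. Its low yield could reflect weak binding everywhere, monoadducts that rarely become crosslinks, or a preference for other sequences. One duplex cannot distinguish these, and some panel members could react considerably better.

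If they do, 100 µM alone could compress their differences or produce multiple adducts. The saving is also modest. At equal volumes, the four lower doses together use 44 parts of compound against 100 for the top dose, and retaining only 10 µM adds just a tenth.

Treat 3% as the yield for this analog on this duplex under these conditions, and run the panel at 10 and 100 µM, with the original duplex alongside as a reference. It is highly certain that the curve establishes no per-site ceiling, while stronger crosslinking elsewhere remains only a possibility.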